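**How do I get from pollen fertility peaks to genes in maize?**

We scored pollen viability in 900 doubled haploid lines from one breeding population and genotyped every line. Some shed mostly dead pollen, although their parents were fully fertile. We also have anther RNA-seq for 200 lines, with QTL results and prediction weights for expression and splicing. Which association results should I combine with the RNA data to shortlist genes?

Most people would start with an additive mixed-model GWAS and pass its statistics to S-PrediXcan and colocalization. For your panel, that is the right choice.

It falls short when a population contains many heterozygous carriers of an allele that harms only homozygotes. Dosage coding then expects an intermediate phenotype from plants that are normal, which wastes signal, and recessive statistics make better input. Fertile parents with poorly fertile offspring might suggest that problem. However, doubled haploids have no heterozygotes. With only two genotype classes, additive and recessive codings compare the same groups and give the same P value, whatever the gene action.

Fit the usual 0/1/2 model with a genomic relationship matrix, and align its effect alleles with those of your weights. Run S-PrediXcan on the unthresholded statistics for both expression and splicing, applying Bonferroni correction separately to genes and intron clusters. Run coloc.abf around significant peaks, with windows sized to your linkage disequilibrium, and shortlist significant genes with PP.H4 above 0.8. Finally, confirm that conditioning on the best colocalized variant removes each peak.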